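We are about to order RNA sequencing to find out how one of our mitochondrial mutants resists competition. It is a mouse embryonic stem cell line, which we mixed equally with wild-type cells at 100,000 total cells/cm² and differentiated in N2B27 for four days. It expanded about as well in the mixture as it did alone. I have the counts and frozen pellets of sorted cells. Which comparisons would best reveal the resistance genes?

Hold the order until you know that the line is resistant. At that density, even a susceptible mutant may survive. Wild-type cells eliminate such mutants only when there is proline available to repress their protective ATF4 response, and your wells had probably run short. Sequencing those pellets could hand you a starvation signature that you would mistake for a resistance mechanism.

Repeat the assay at 10,000, 20,000 and 40,000 total cells/cm² beside your present condition, each with density-matched monocultures. Reports on crowding disagree between labs, so you need this comparison in your own hands. Give all wells an equal volume of fresh medium daily, at roughly 0.2 mM proline. Count on days three and four, and compute one minus the ratio of the mutant's fold expansion in coculture to its fold expansion alone.

If the mutant is lost in sparser wells, sequence day-three mutants from mixed and pure cultures there to study its elimination. If it persists while a known loser run alongside is removed, you have grounds to seek resistance genes by comparing those two lines.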